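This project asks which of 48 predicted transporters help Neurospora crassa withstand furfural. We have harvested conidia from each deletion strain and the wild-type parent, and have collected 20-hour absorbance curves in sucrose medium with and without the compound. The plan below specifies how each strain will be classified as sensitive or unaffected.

We will assay every strain both on agar and in liquid, because normal absorbance curves can conceal clear sensitivity on agar. Evidence for this is limited, so we will tabulate disagreements between formats. Each format will include three independent replicates at zero, moderate and strong doses, calibrated on wild type up to about 60 mM. Germination at four and six hours, lag, endpoint absorbance and colony extension will be scored separately against untreated controls. A strain will be called unaffected only if no measure in either format shows reproducible sensitivity beyond wild-type variation.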